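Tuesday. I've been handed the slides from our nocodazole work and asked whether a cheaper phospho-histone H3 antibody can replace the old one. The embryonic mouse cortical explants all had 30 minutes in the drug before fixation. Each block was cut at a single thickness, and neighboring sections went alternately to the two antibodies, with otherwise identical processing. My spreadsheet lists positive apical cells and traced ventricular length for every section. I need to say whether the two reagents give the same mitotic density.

Nocodazole with a per-length readout makes me pause. The drug can thin the wall and draw out the apical surface by roughly a quarter, leaving density about 20% below vehicle with no mitoses lost. For a drug-versus-vehicle question, I would measure that lengthening and multiply the treated density by it. I'd have to check it in our tissue, too, since other groups' results are mixed.

But my comparison is between adjacent sections of the same fixed block. Any spreading was over before cutting, and both antibodies see the same geometry. It can't create a difference between them, so plain densities will do.

I'll calculate 100 × count / traced length in μm, pooling sections for each antibody within each explant. Then I'll plot each explant's difference against its mean, having first agreed with the lab how much disagreement we can accept. I'll also inspect coded images for background and missed faint cells. If the differences stay within our margin and the staining is clean, I'll recommend switching.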